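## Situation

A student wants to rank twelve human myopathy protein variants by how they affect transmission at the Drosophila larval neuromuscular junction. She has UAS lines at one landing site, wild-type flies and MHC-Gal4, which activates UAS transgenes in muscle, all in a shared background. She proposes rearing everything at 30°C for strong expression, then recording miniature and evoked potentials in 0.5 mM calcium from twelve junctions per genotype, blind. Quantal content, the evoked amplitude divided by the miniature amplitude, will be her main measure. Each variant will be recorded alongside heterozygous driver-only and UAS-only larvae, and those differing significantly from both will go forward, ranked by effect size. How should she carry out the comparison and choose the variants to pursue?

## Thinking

Let's start with what is actually in those muscles. The shared background and landing site deal with most genetic differences, and blinding deals with the recorder. But Gal4 is itself a foreign transcriptional activator, abundant under this driver and more active when warm, and high levels can harm cells. Rearing at 30°C also affects the junction. Temperature is shared by everyone, whereas any Gal4 damage falls only on the driver-only and experimental larvae.

Doesn't requiring a difference from both controls cover that? Suppose UAS-only larvae have a quantal content of 40 and the driver lowers it to 25. A harmless variant gives 25 and is correctly rejected. A variant that raises release to 40 is also rejected, despite a large effect, because it matches the UAS-only larvae. Worse, if the driver has already damaged the muscle, harmful variants may have little room to show themselves, or may be ranked by how they aggravate Gal4 stress. I don't know that this happens in her stock, but it is plausible, and she already has the flies to find out.

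Then there is the ratio. This synapse is known to compensate for smaller miniatures by releasing more vesicles, so higher quantal content could reflect a muscle defect. She records both amplitudes anyway, so that information isn't lost. Low calcium limits nonlinear summation, which makes me less worried about the recording conditions. Overexpressing even the normal human protein could have effects too, so her ranking will nominate candidates without yet proving that the mutations are responsible.

I would have her first compare heterozygous driver-only larvae with wild type at 30°C and 25°C, examining miniature amplitude, evoked amplitude and quantal content. She should screen at 30°C only if the driver looks normal there, and otherwise use the cooler condition, provided it passes. Then she should rank variants by their difference from concurrent driver-only larvae, with confidence intervals calculated across animals, using UAS-only larvae to reveal insertion or leak effects. I am fairly confident that the largest well-supported departures from that baseline are the ones to pursue.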